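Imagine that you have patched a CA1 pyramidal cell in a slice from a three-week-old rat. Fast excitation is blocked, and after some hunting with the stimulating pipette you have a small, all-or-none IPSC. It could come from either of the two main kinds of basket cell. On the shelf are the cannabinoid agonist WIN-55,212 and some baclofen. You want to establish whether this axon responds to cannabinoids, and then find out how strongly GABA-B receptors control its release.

Your instinct will be to leave WIN on until the response flattens. But WIN is greasy, and after ten minutes it washes out badly. Chase it with an antagonist, and you are testing baclofen with the CB1 receptors occupied.

So ask yourselves why you wanted a plateau. You only need a yes or no, and a partial effect gives you that.

Run a submerged 300 µm slice at 10-12 ml/min and 32 °C. Stimulate every ten seconds and collect five minutes of baseline. Now give 1 µM WIN for two minutes, and stop. Expect a sensitive input to lose around forty percent, with plenty of scatter. Average across the dip, failures included, and compare with equally long stretches of baseline.

Then wash with plain solution for about five minutes. The response can come back, probably because little drug has accumulated. Once it sits steadily in its baseline range, give 10 µM baclofen for five minutes and measure minutes three to five. Otherwise, keep washing or abandon the cell.

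The evidence for this recovery is thin, so keep that timing and flow, and try the washout on your own rig first.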